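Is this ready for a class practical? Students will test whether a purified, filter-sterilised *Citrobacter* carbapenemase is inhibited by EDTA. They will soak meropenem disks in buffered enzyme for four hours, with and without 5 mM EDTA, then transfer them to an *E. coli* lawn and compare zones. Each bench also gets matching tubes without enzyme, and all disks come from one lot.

Best answer: Most people will ask whether carried-over EDTA enlarges the zones, but your enzyme-free tubes already cover that.

A subtler issue in inhibitor assays is whether the additive hits the enzyme or whatever is producing it. Suppress a living producer and activity falls, even if the enzyme is untouched. This is possibly why dense suspensions of *Citrobacter sedlakii*, carrying only the serine β-lactamase SED-1, can mimic metallo-β-lactamase producers in the clinical version of your test.

That route requires live bacteria in the soaking tube, and yours holds sterile protein. Both tubes receive a fixed amount of enzyme, with no growth or synthesis for EDTA to interrupt. Go ahead as planned, and let students read protection of the disk by EDTA as inhibition of the enzyme.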